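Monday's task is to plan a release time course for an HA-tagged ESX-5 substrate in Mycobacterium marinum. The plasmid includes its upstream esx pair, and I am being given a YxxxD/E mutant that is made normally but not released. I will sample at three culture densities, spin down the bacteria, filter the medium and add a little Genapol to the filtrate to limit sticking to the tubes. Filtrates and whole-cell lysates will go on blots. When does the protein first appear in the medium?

A band in a culture filtrate comes from protein that left the bacteria before I removed them, through either secretion or lysis. My negative control therefore has to be made in the cells and fail to enter the medium, which describes the motif mutant.

The word Genapol gives me a moment's pause. With one ESX-5 substrate in M. marinum, a motif mutant vanishes from the medium yet still comes off intact cells in that detergent. If I were washing bacteria with it, I would want a construct without the upstream esx pair.

But my detergent goes in after the filter, when there are no cells left to extract. Whether retained mutant protein sits on the surface or partway through the envelope, it has gone into the pellet and cannot contribute to the filtrate band.

So the ordinary design is right. I will load equal culture equivalents, probe for HA and the usual lysis marker GroEL, and use the motif mutant as my negative control at all three densities.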